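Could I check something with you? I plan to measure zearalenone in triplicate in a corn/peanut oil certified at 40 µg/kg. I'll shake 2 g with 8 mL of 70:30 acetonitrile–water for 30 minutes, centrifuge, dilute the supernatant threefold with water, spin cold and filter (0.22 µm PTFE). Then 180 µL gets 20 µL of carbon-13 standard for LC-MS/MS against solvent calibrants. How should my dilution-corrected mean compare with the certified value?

Your labelled standard goes in last, so it corrects for ion suppression and injection variation, but not for earlier losses. The question is whether those would be large.

Zearalenone is fairly lipophilic, but its phenolic groups make it dissolve well in 70% acetonitrile. With nearly four volumes of solvent per volume of oil and 30 minutes of shaking, most should transfer. Could it drop out on dilution? Your 80 ng in 8 mL becomes about 3.3 ng/mL in roughly 23% acetonitrile, far below its solubility. The cold spin removes only a little residual fat, and PTFE generally binds little zearalenone at that solvent strength. I don't see a step likely to lose much.

The vial should contain about 3 ng/mL, giving an overall factor of 13.3 mL/g, or 12 if your calibrant concentrations are stated before the same 180 plus 20 µL mixing. Your corrected mean should come out close to the certified 40 µg/kg, roughly within 10 to 15%, which is ordinary performance for this kind of method.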